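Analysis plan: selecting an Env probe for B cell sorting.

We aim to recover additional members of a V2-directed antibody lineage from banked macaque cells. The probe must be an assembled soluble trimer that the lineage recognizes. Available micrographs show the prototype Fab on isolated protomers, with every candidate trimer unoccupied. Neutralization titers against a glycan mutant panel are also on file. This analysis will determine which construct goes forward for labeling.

We will first compare titers with and without N156. Greater potency without it would suggest that the lineage needs occluded-open trimers, which stay assembled while exposing V2 surfaces hidden in closed probes. Protomer binding alone will not be scored as trimer destruction.

Given that gain, we will introduce N156Q to loosen the apex, preserving stabilization elsewhere. Since N156 substitutions can impair PGT145 recognition and increase non-native particles, PGT145 purification will require demonstrated binding, and Fab addition will require intact trimers by EM. Rescue is not assured, so the probe will advance only if class averages show Fab-bound trimers.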